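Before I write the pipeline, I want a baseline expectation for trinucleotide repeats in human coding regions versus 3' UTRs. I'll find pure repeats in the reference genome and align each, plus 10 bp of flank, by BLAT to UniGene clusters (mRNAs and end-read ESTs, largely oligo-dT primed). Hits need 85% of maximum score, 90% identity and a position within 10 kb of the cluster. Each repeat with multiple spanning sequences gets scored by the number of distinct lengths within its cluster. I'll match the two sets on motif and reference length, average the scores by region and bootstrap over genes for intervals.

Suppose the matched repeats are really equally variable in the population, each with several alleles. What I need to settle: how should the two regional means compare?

Counting distinct alleles is a measure suited to genotyping panels, in which every locus is typed in the same individuals. It silently relies on each locus having the same number of chances to reveal an allele. UniGene clusters lack that property. Oligo-dT priming anchors clones at the poly(A) tail, and end reads extend only a few hundred bases, so 3' reads pile up in the 3' UTR. Coding sequence is reached by full-length mRNAs and 5' reads, which are spread over varying start points. A 3' UTR repeat will therefore typically be spanned by more sequences, from more donors, although repeats far upstream in long UTRs can be exceptions.

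The effect is large enough to matter. For a repeat with four equally common alleles, the expected number seen in n independent sequences is 4 × (1 − 0.75^n). That gives 1.75 lengths from two sequences, 2.3 from three and 3.8 from ten. A severalfold depth difference can thus raise the score by half or more with no difference in variability. The bias would vanish only if both regions were sampled deeply enough to reveal nearly every allele, which is unlikely for most genes. Extra reads also bring more chances for slippage or sequencing errors to add false lengths.

Matching on motif and reference length does not equalise depth, and requiring multiple spanning sequences only sets a floor of two. Bootstrapping over genes will simply put an interval around the biased difference.

The 3' UTR mean should therefore come out higher than the coding mean, even with equal true variability, and could be mistaken for evidence of coding constraint. The pipeline should subsample matched repeats to the same number of spanning sequences, ideally one per library or donor, or use the probability that two independent sequences differ in length. Only after such a correction is equality the right baseline.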